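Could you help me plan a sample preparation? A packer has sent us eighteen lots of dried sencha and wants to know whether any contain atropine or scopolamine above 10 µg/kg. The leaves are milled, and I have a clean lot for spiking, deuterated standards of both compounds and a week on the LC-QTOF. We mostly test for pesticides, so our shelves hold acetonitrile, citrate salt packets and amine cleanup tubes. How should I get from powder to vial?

The usual approach is to soak the tea in water and run citrate QuEChERS, but that soak can markedly lower your alkaloid signals. Citrate holds the pH near 5 to 5.5, where both compounds are over 99% protonated, so they probably stay partly in the aqueous layer you discard. Start with acetonitrile alone.

1. Weigh 2.5 g of dry sencha and add your deuterated standards.
2. Add 20 mL of acetonitrile and no water. Vortex for one minute, then shake for 30 minutes.
3. Weigh out about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate (4:1:1:0.5), roughly a quarter packet, and add it.
4. Vortex for one minute and spin for five minutes at about 3,600 × g.
5. Mix 6 mL of supernatant with 150 mg of primary secondary amine and 900 mg of magnesium sulfate, and spin again.
6. Dry 5 mL under nitrogen at 40 °C, take it up in 250 µL of methanol, and filter.

The evidence for omitting water is limited, so spend your first day preparing the clean lot both dry and soaked, with equal acetonitrile volumes. For each version, spike one portion before extraction (A) and another afterward (B), and inject an equivalent solvent standard (C). Using raw areas, A/B is absolute recovery, and B/C below one indicates suppression. Hydrate only if these results favor it. Do not decide from corrected recoveries, because your deuterated standards are lost along with the analytes and can make a poor extraction read near 100%.

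Confirm that you can quantify below 10 µg/kg before running the lots. Finally, alkaloids inside weed fragments may be harder to extract than spikes, so check a naturally contaminated or reference tea against an acidified aqueous methanol extraction.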